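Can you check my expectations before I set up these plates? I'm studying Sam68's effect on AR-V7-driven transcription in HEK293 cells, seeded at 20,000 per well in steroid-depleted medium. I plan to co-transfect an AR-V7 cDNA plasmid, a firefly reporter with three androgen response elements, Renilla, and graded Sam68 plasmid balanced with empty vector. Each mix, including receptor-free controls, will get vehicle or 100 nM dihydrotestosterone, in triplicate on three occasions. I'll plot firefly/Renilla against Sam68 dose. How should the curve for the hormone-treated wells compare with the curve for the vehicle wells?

Dihydrotestosterone activates the full-length androgen receptor by binding its C-terminal ligand-binding domain. AR-V7 retains the N-terminal activation domain and the DNA-binding domain, but a short variant-specific tail replaces the ligand-binding region. It enters the nucleus and activates androgen response elements without hormone, and it has no pocket for dihydrotestosterone to occupy. HEK293 cells have little or no functional endogenous receptor to supply a separate hormone response.

The hormone and vehicle curves should therefore lie essentially on top of each other, within experimental scatter. With AR-V7 present, both should start above the receptor-free controls, even with no added Sam68. If Sam68 enhances AR-V7-driven transcription, both should rise together with dose, and any plateau or decline at high doses should also be shared. The receptor-free wells should stay low with either treatment.

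Sam68 is an RNA-binding protein, so it could conceivably change how much AR-V7 the plasmid produces. The cDNA bypasses the alternative splicing that normally generates AR-V7, although effects on expression remain possible. That would alter the shape of both curves equally, because hormone and vehicle wells receive the same mix at each dose. More or less AR-V7 still cannot bind hormone, so receptor amount would only matter for a later claim that Sam68 increases activity per molecule. It does not change this comparison.

You can set up the plates as planned. Split each transfection mix between the two treatments, match the solvent concentration, and average the triplicates so that the three occasions serve as your independent replicates. Expect a hormone-to-vehicle ratio close to 1 at every Sam68 dose.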